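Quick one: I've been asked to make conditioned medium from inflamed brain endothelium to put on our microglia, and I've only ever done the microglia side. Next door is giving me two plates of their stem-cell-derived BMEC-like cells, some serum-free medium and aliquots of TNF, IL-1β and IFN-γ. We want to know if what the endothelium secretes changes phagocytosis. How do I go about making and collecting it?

Stimulate the cells, wash, then collect into fresh cytokine-free medium, because carried-over cytokines would change microglial phagocytosis directly. Settle the dose first, as this mix can cause cell loss in serum-free BMEC-like cultures at just 50 to 100 pg/ml each, leaving your microglia responding to damaged cells.

1. Sensitivity may vary with line and format, so unless next door has established doses, test 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine in a few wells for 16 to 20 hours. Pick a dose that activates without leaving gaps, probably near 10 pg/ml. Treat half the remaining confluent wells that way and give the others vehicle.
2. Check coverage, then wash gently three times with warm medium.
3. Add serum-free medium, about 1 to 1.5 ml per six-well-plate well, for 24 hours. Your microglial base medium is ideal if the endothelium tolerates it.
4. Collect, then check cell number and viability. Spin at 300 g for five minutes and 2,000 g for ten, since debris competes with phagocytic cargo.
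5. Freeze single-use aliquots at −80°C.
6. Apply 1:1 with fresh microglial medium for about 24 hours before your assay.

Compare with medium from the vehicle wells, unconditioned medium and cytokines added directly. Also take a cell-free coated well through the treatment and washes, and save the cells' final wash for a TNF ELISA to check carryover.

Confirm activation by IL-6 release or ICAM-1 staining, as some BMEC-like cells are rather epithelial and respond weakly. If yours do even at higher doses, primary brain endothelium or hCMEC/D3 is a good fallback. These two plates provide one biological replicate, so ask about further differentiations now.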